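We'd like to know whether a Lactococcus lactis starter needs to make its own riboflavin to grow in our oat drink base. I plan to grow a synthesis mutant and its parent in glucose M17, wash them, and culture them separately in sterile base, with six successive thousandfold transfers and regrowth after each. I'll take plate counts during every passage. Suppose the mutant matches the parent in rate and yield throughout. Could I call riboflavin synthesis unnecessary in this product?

Any cofactor that a bacterium brings from its preculture is shared among its descendants, so the inherited amount per cell roughly halves at each division. Such a store could matter over a few doublings. It is probably why Listeria menaquinone mutants taken from rich broth look normal for hours in macrophages, while those grown with little menaquinone do not. Brief assays therefore call for a cofactor-limited inoculum and an add-back control.

Your transfers settle the matter. Regrowth after a thousandfold dilution takes about ten generations, and six rounds make about sixty. No riboflavin from the M17, whether inside the cells or clinging to them, could support growth for that long. You have no need for a special preculture.

Run independent lineages of each strain, keep the transfer times the same, and compare rates and final counts through the last passage. If the mutant keeps up as you suppose, conclude that it does not need to synthesize riboflavin to grow in your oat base.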